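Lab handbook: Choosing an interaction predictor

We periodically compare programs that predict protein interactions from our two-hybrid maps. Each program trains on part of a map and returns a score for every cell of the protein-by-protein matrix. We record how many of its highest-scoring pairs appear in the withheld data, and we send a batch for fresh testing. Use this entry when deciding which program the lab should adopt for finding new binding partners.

1. Count the self-pairs in each top list. Proteins can test positive with themselves tens of times more often than with others, so a program favoring the diagonal can win while finding almost no partners. Retesting won't expose this, because real homodimers confirm.
2. Remove self-pairs from candidates and withheld positives, exclude training pairs, take a new top K, and recompute precision. Choose the program on this figure, since it measures partner finding.
3. Score self-pairs separately against randomly chosen self-pairs, because homodimer prediction is a different, easier task.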